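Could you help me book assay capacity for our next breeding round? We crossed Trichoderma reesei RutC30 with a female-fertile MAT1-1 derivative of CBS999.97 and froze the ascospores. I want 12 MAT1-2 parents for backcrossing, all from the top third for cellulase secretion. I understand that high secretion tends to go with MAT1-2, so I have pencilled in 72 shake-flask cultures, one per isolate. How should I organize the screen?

Hold the booking, because 72 works only if half the top third is MAT1-2. RutC30 is mutagenized and rearranged, and only around a quarter of its viable progeny with this partner should be expected to be MAT1-2. The association with secretion lifts that low baseline to perhaps a third among top producers. Your screen would deliver about eight parents.

1. Establish 50–100 isolates without selection, taking every germling from each water-agar plate used. Type and assay them all, since these rough expectations rest on limited evidence.
2. Estimate the overall MAT1-2 fraction and the fraction q of all isolates that meet both requirements. Provisionally, use q = 0.10.
3. Choose the smallest n satisfying nq − 1.645√(nq(1−q)) ≥ 11.5. That is 182 isolates for roughly 95% assurance. Repeat at q's lower confidence limit, and divide by your establishment rate for the number to pick.
4. Fix the secretion cutoff from the pilot. Type later isolates first and assay only MAT1-2 strains, which saves about three quarters of the remaining flasks.

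Keep spare spores frozen until all 12 parents are confirmed.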